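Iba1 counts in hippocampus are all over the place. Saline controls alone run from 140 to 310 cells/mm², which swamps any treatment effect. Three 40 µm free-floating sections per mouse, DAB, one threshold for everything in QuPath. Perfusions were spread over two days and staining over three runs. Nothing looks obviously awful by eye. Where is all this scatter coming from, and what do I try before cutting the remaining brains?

My best bet is staining variation between runs, which your single threshold turns into count differences. Plot the saline values by staining run and perfusion day, then hand-count somata blind in the three highest and three lowest sections. If the counts converge, detection is the problem.

1. DAB intensity shifts detection. Pale cells get missed, while dark processes get counted as cells. Re-estimate stain vectors and background per run, add a soma size filter, and validate against your hand counts. A trained classifier is the next option.

2. Sampling may differ. If sections within a mouse disagree, match bregma levels and outline the same subfields, excluding tears. Five or six evenly spaced sections would be steadier.

3. Fixation or penetration may vary. Suspect fixation if counts track perfusion day or retained blood, and match post-fixation times where you still can. If section centers are pale as you focus through, try 0.3% Triton and 48 hours in primary at 4°C.

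Before cutting more, restain spare sections from high and low controls together, with identical DAB timing. If the gap closes, stain the rest in one run, or balance groups across runs with reference sections in each. If it persists, suspect fixation or biology, and check sex, age and cage. Optical fractionator counts are the fallback if automated detection stays unreliable.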